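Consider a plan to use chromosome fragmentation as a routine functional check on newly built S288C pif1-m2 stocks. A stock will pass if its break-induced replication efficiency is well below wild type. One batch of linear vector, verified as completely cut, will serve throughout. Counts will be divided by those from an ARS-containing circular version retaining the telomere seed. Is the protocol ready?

Background from uncut vector is the customary worry, but complete digestion answers it.

More important, the acceptance rule uses a benchmark that the desired change might disturb. Such rules can reject precisely the samples that worked. Some AKT inhibitors, for example, lower total AKT protein by an unknown route, so requiring a constant total discards successful treatments. Here, a correct stock with depressed circle counts would score too high, or be unscorable, and be thrown away.

The protocol needs revising. In pif1-m2, a circle that keeps the seed can produce no transformants although no repair is required, probably because of those repeats. Replace it with a CEN/ARS plasmid having the same marker and no telomeric DNA, at 100 ng per transformation. Because this alters the normalized values, set the pass limit only after measuring wild type with that plasmid in at least three independent experiments.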